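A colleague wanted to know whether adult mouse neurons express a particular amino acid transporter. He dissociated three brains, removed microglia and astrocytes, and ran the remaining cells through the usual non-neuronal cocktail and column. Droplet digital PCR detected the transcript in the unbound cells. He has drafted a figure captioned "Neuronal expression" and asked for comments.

The caption is premature. This cocktail can give 90% purity, but escaping endothelial cells or oligodendrocytes could supply his transcript. He should first assay Cldn5, Pecam1 and Olig2 against Map2. If endothelium is present, he should repeat the isolation with about 10 µL of CD31 MicroBeads accompanying the anti-biotin beads. For oligodendrocytes, he can try anti-O4 depletion beforehand. Success varies between laboratories, so he must recheck markers and yield. A transporter signal that falls along with the contaminant markers, relative to Map2, probably came from those cells.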